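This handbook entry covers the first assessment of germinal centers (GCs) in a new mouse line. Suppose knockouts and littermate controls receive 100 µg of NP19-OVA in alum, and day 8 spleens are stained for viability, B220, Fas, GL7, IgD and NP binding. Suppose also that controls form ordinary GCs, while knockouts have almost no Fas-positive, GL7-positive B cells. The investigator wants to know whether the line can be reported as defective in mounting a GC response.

The telling detail is that the whole GC population is missing. A heavily haptenated antigen causes trouble when the question concerns the balance of specificities inside GCs, because it leaves so few OVA binders that stronger NP dominance can go unseen. Here the endpoint is GC size, the controls respond, and the difference is already visible. The standard analysis applies.

1. Confirm genotypes and check that both groups received the same antigen and alum preparation. A missed or different immunization can resemble a defect.
2. Gate live, single B220-positive cells and compare their numbers. This distinguishes a shortage of B cells from a poor response by cells that are present.
3. Set the Fas-positive, GL7-positive gate on controls, confirm that those cells are IgD-low, and apply it unchanged to all samples. Nearly empty plots are a poor guide to gate placement.
4. Check that comparable numbers of B cells were acquired. A short acquisition makes any rare population look sparse.
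5. Calculate GC cells as a percentage of B cells. Also multiply their fraction of live cells by the live splenocyte count, since absolute numbers guard against differences in spleen size.
6. Report NP-binding GC cells per spleen as a supporting measure. Avoid interpreting percentages within the knockout GC gate, where a handful of events gives unstable values.
7. Plot every animal and compare genotypes with the mouse as the unit of replication. Give the effect size and its confidence interval so readers can judge the defect.
8. Limit the claim to this immunization and day. Identifying the responsible cell type, or separating failed initiation from early collapse, takes further experiments.

If these routine checks hold, keep the NP19-OVA data and report that the knockout has a severely impaired day 8 GC response.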